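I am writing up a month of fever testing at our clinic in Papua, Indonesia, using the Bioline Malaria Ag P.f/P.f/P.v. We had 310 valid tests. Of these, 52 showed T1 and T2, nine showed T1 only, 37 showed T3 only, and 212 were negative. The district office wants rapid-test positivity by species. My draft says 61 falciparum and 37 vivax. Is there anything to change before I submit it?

Most people would read the species straight off the line labels, and with your results that is correct.

The reading becomes unsafe when T2, the falciparum pLDH line, is the only test line showing. Malariae and ovale seem commonly to produce that result, so it has to be recorded as malaria of unresolved species. Your four categories add up to all 310 tests, and none is T2 alone. Every falciparum call is supported by T1, which detects HRP2, a protein those species do not make.

Go ahead and divide each count by the number of valid tests. Falciparum positivity is 61/310, or 19.7%, vivax positivity is 37/310, or 11.9%, and overall positivity is 98/310, or 31.6%. Include the routine caveat that rapid tests cannot exclude coinfection and can miss malariae or ovale. Nothing needs recoding or extra confirmation for this return.

Keep logging the lines individually. The T2 cross-reaction has not been found consistently across laboratories, so if that line turns up alone in a later month, check the species by PCR.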